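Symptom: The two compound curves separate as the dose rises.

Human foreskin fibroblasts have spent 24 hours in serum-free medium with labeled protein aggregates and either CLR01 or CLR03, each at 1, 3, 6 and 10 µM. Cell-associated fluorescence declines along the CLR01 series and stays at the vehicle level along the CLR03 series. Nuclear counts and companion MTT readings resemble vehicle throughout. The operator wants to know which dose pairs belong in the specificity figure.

Dropping the upper pairs on a general suspicion of toxicity would throw away valid evidence. That suspicion belongs to experiments in which CLR03 exceeds what the cells tolerate. In these fibroblasts, a day without serum at more than 16.7 µM CLR03 can depress MTT viability, although CLR01 is tolerated at 50 µM. Damaged control wells then give less signal and make inhibition look smaller. In that event, pairs are restricted to the control's tolerated range, and higher CLR01 doses are judged against vehicle.

Here the series ends at 10 µM. The cell counts, metabolism and fluorescence of the CLR03 wells also confirm that the control is tolerated.

Action: Use all four pairs. Subtract background, express each signal as a fraction of vehicle, and compare CLR01 with CLR03 at each concentration across independent replicates. Read a reproducible separation in the usual way, as support for an effect that needs the binding side arms. No correction or redesign is required. Recheck tolerance if you later raise the doses or change the cells, medium, exposure time or compound batch.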